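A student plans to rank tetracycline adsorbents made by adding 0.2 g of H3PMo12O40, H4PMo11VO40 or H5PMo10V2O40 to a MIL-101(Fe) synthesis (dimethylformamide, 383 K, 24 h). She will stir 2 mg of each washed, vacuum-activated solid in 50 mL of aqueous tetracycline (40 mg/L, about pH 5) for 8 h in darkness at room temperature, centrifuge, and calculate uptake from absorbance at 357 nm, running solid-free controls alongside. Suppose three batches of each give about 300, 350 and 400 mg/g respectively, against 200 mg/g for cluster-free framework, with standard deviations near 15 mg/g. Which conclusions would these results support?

I'll start with the mass balance. Each flask holds 2 mg of tetracycline and 2 mg of solid, so uptakes of 200, 300, 350 and 400 mg/g leave 32, 28, 26 and 24 mg/L. Nothing is close to running out, and each 50 mg/g step is 2 mg/L, or roughly 0.06 absorbance units in a 1 cm cell.

I wonder whether the soluble clusters could leak out, which solid-free controls would miss. If they make up roughly a quarter of the solid, complete release would give only about 5 µM, worth perhaps a few hundredths of an absorbance unit at 357 nm. Actual release from washed solids should be a fraction of that, since the cages and their positive charge retain the anions. Added absorbance would also understate uptake, probably most for the more strongly coloured vanadium clusters, so it would not create this order. Any modest change to the solid during stirring is part of its performance under these conditions.

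Could vanadium be oxidising tetracycline instead? Each step is about 0.1 mmol/g, so nearly every additional vanadium would have to destroy a chromophore, or turn over catalytically. Hot dimethylformamide is likely to have partly reduced the clusters already, and the test is dark, at room temperature and without added oxidant. I therefore think adsorption is the likelier main route, although extracting the spent solid would be needed to show that the drug remains intact.

I would accept the ranking: the PMo10V2 composite is best, followed by PMo11V, PMo12 and the cluster-free framework. The composites give about 2, 1.75 and 1.5 times the parent's uptake, with adjacent steps exceeding three batch standard deviations. These are 8 h uptakes at this dose, concentration and pH, rather than maximum capacities. They don't establish why the vanadium preparations do better, since cluster charge, loading and porosity could all vary.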